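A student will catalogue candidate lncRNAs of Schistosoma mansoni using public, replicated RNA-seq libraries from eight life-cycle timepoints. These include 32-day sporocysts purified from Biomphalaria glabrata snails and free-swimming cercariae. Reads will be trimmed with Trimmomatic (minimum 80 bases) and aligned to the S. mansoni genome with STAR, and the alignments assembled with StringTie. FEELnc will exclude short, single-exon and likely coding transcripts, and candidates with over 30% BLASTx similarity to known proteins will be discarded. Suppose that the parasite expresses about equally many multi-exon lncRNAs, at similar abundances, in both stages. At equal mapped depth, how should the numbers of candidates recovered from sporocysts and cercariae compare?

The two stages should yield about the same number of candidates. With similar numbers of multi-exon lncRNAs at similar abundances, equal mapped depth gives each transcript a similar chance of being covered well enough to assemble, and both sets then pass through the same filters.

Sporocysts develop within snail tissue, so some Biomphalaria RNA may survive purification. To inflate the count, however, those reads would have to align to the S. mansoni genome, because StringTie builds transcripts only from the alignments it is given. Snails and flukes diverged hundreds of millions of years ago, and snail reads of at least 80 bases will very rarely match well enough for STAR to place them. The exceptions come mainly from highly conserved sequences, such as ribosomal RNA and housekeeping genes. These would map to the parasite's own equivalents and are very unlikely to form new spliced, noncoding models. The single-exon, coding-potential and BLASTx filters would remove most of what little remained.

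Carry-over would therefore mainly lower the percentage of sporocyst reads that map. That costs raw sequencing depth, but the comparison is made at equal mapped depth, so the loss is already accounted for.

The identities of the candidates may differ considerably, since many lncRNAs are stage-specific, and sampling will move a few weakly expressed transcripts above or below the assembly threshold. The ratio of sporocyst to cercarial candidates should nevertheless be close to one.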